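Why would a sample that contains its target test negative? I have been reading that DNA extracted from cat faeces can carry substances that slow PCR enough to hide gut parasites. Washing the faeces with chloroform and methanol before extraction eases the problem.

Extracts of sheep nasal swabs can also inhibit PCR, possibly through excess background DNA, so that a tenfold dilution reveals more mycoplasma carriers. In both cases, the sample brings along something that hinders its own detection.

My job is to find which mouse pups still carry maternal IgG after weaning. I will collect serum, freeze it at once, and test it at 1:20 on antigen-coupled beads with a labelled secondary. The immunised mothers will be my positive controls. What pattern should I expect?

I too am feeding a complex material into a sensitive reaction, so my errors should run low. Here the inhibitor is active complement, which probably coats bound antibody and obstructs the secondary. The mothers could stay positive while pups with little IgG read negative, and I would date its loss too early.

The swab remedy transfers poorly, since dilution rescues plentiful IgG but can lose scarce antibody. Complement can cost two- to tenfold in signal, though not every laboratory sees it. I will therefore compare untreated aliquots with ones heated at 56°C for 30 minutes, from 1:20 to 1:160. If weak pups stand out better, I will heat everything and start at 1:20, taking my cutoff from about 25 heated sera from pups of unimmunised mothers.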